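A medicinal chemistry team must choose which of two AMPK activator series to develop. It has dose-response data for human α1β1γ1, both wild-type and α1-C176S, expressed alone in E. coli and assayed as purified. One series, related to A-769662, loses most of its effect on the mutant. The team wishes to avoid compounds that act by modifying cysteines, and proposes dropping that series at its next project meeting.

Both enzymes were assayed as purified from bacteria, so they probably differ in β1-Ser108 phosphorylation as well as at residue 176.

**1. Why does this undermine the proposal?**

Wild-type autophosphorylates around three-fifths of its Ser108 during expression, while C176S emerges functional but without detectable pSer108. That phosphate stabilises the A-769662 pocket. A compound that never touches cysteine could therefore lose its effect on the mutant.

**2. What experiment should come before the decision?**

Since evidence for this difference is sparse, first blot both stocks for pSer108, pThr172, total α1 and total β1, with CaMKK2-treated wild-type as a positive control. Check mutant function using A-769662 plus AMP. Above all, incubate both enzymes with CaMKK2 and MgATP until both sites plateau, confirm equal occupancy by mass spectrometry, and repeat the titrations.

**3. How should the outcome guide the choice?**

If the curves converge, activation does not require Cys176, and this reason for dropping the series disappears. If a gap persists, test directly for a covalent adduct before calling the compounds cysteine-reactive.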